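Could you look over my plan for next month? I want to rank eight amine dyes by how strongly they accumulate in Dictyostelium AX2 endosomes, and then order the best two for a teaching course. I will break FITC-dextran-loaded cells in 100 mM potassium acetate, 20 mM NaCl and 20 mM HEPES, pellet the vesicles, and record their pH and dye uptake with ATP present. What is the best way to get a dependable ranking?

Your lysis buffer carries at least 120 mM monovalent salt. These endosomes aggregate and become less acidic when isolated above about 25 mM monovalent ions, weakening the gradient that drives your ranking. You cannot bank on ATP bringing it back. Prepare them quickly and cold in 210 mM sucrose with 20 mM HEPES/Tris, pH 7.3, keeping salt low. Experience varies among labs, so first run both buffers on split cultures, looking for clumps and measuring internal pH. Rank the dyes using the sucrose preparation unless your acetate one does just as well.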